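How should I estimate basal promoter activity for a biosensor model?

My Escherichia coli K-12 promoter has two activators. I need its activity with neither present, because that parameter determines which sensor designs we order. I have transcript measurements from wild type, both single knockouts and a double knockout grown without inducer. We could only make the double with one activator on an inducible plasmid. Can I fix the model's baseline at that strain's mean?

That mean may include activation by leaked protein, plus effects of the plasmid and any antibiotic. An inflated baseline would understate the dynamic range and could change which designs you order.

You may be able to measure a true null. Trouble making a knockout can come from recombination bias or mildly reduced fitness, so the finished strain may tolerate losing the plasmid. Evidence on how often this works is thin, but you can check in several days.

Bank the strain and passage independent cultures in rich broth without antibiotic or inducer, at 1:1,000 daily. Screen each passage for sensitive colonies. Confirm the deletions and plasmid loss by PCR, including primers inside the activator gene. Sequence the ancestor, plasmid carrier and cured isolates. Where another gene is mutated, see whether verified expression of an intact copy hurts growth, suggesting suppression, and whether disrupting it alone shifts your transcript.

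Then remeasure expression and growth in all four plasmid-free genotypes, without additives, and fit your baseline. If no healthy, suppressor-independent isolate emerges, quantify residual activator and model that condition as depletion.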